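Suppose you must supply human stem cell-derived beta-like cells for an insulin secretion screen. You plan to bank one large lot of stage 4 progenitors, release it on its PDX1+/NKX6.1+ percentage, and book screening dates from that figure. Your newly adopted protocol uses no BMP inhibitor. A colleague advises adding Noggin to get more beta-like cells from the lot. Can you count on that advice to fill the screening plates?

**1. Will Noggin secure the supply?**

Not by itself, although it has a real benefit. In at least one protocol lacking BMP inhibition, plentiful PDX1+/NKX6.1+ progenitors express the intestinal marker CDX2 and give very few C-peptide+ cells. There, Noggin throughout stages 2–4 preserves PDX1 and NKX6.1, lowers CDX2, and raises the yields of both endocrine progenitors and C-peptide+/NKX6.1+ cells. The rescue may be only partial. Effects also vary with line and protocol, and in some combinations Noggin at stage 2 reduces progenitor formation.

**2. How do you find out whether your lot needs it?**

Run a pilot, because your planned release test could pass a lot that leaves the plates nearly empty. At the end of stage 4, stain PDX1, NKX6.1 and CDX2 together, using definitive endoderm as the negative control. Divide the triple-positive count by the count of all PDX1+/NKX6.1+ cells. Total CDX2 will not do, since productive cultures can carry it in cells that mostly lack NKX6.1.

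There is no established cutoff for this fraction, so put a sister well through your own endocrine induction and score NEUROD1 and NKX2.2 after three days. Carry another well onward to count C-peptide+/NKX6.1+ cells.

**3. Which protocol should make the bank?**

If the pilot already yields enough for the screen, keep the original, whatever CDX2 shows. If induction is poor and co-expression is low, look elsewhere, beginning with the induction recipe.

If induction is poor and co-expression is high, add 50 ng/mL Noggin from the end of definitive endoderm through stage 4, and run the original protocol beside it. A fall in CDX2 cannot settle the comparison. In the affected protocol, 100 nM LDN193189 given only at stage 2 also lowers CDX2, yet endocrine output does not improve. Bank from the arm with the higher C-peptide+/NKX6.1+ yield, and book only as many plates as that yield supports.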